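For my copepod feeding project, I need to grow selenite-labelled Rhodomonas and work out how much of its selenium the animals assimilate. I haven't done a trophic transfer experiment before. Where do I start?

Start with a pulse-chase pilot, ideally using Se-75, which lets you count the same animals alive.

1. Grow Rhodomonas with roughly 2 to 10 nM labelled selenite for four or more divisions, omitting other selenium.
2. Rinse by gentle centrifugation, resuspend in filtered seawater and measure activity per cell. Surface-bound selenite can skew assimilation estimates, so try three cold washes in isotonic NaCl with 25 mM phosphate, pH 7.5, to displace it. Fragile Rhodomonas may not tolerate this, so compare activity and motility with seawater-rinsed cells.
3. Feed three to five groups of about 50 copepods in darkness for 15 to 20 minutes, before they start passing label.
4. Rinse, count immediately and transfer to unlabelled food.
5. Recount over 48 hours, frequently at first, removing faeces and changing the water to limit recycling.
6. Plot log percentage retained against time. The slow phase extrapolated to zero gives assimilation efficiency.

Include a filtrate-only control for dissolved uptake. Without radioisotope facilities, use enriched Se-77 and ICP-MS, sacrificing larger groups at each time.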